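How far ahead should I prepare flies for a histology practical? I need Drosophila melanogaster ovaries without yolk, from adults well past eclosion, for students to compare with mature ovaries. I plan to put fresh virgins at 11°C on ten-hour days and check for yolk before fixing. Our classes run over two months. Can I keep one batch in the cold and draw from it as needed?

Start a separate batch about three weeks before each class. Cold will not keep one batch yolk-free: roughly half the females have yolk after one or two weeks, it is least common near three, and it returns unprompted in roughly half by six to nine. Those figures reflect one lab's experience, and some stocks stay fairly yolky throughout. Rehearse with yours by checking four vials of ten at weeks 0, 1, 2, 3, 4, 6 and 9 for chambers at stage 8 onward. Use the trough as your lead time.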